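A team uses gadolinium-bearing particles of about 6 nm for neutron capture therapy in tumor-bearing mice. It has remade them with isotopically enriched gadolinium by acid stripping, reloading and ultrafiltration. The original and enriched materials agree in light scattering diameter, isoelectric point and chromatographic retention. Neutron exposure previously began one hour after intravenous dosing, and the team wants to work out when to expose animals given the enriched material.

Most people would keep the one-hour delay because the characterization agrees. To see why that is unsafe, follow each signal to its source.

1. Scattering scales as diameter to the sixth power, so a 4 nm particle contributes one sixty-fourth as much as an 8 nm particle. Processing could remove many small particles, moving typical size by 1–2 nm almost unnoticed. Charge and retention do not exclude this.

2. A signal proportional to metal mass avoids that weighting. In Taylor dispersion, capillary flow stretches a sample plug while radial diffusion limits the spreading. For radius r, mean elution time t and diffusion coefficient D, temporal variance is σ² = r²t/(24D). Hence D = r²t/(24σ²).

3. Each species contributes its own Gaussian. Record both materials side by side with ICP-MS and fit a sum to separate particles from fragments. The Stokes–Einstein relation gives diameter kT/(3πηD), for thermal energy kT and viscosity η.

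4. Renal filtration declines steeply across roughly 6–8 nm, so a slightly larger population may circulate hours longer. This account of reprocessing rests on sparse evidence, and equal sizes would not prove equal clearance. Both materials must therefore be followed in the tumor model at treatment dose. Use at least three mice each at 1, 4 and 24 hours and 7 days, measuring gadolinium in blood, tumor, kidney, liver, spleen and exposed normal tissues.

5. Gadolinium adds dose wherever the beam meets it. It follows that the right delay is one at which blood and neighboring tissue have largely cleared while tumor content stays high. The tumor peak alone cannot identify it. Add intermediate samples if the decline is unresolved.

6. Longer circulation may send more material to the liver, so check enzymes and histology if uptake there rises. Different delays also change exposure, so add groups with a common delay before attributing any benefit to enrichment.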